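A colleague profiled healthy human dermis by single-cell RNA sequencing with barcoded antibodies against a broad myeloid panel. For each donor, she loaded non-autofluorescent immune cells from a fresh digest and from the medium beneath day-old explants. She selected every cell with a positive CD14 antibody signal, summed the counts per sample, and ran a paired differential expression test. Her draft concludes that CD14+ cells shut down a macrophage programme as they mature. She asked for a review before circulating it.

Cells collected from explant medium have been selected for their ability to migrate. Among non-autofluorescent CD14+ dermal cells, the CD1c+ dendritic subset leaves, while CD1c− macrophages stay behind. Her summed digest counts contain both, so the macrophage programme could vanish without any cell changing its expression.

**The essential correction is to select CD14+CD1c+ cells on both sides before summing.** I would proceed as follows.

1. Establish that the collagenase, ideally a tested type IV, spares CD14 and CD1c. Barcoded antibodies need intact epitopes too.
2. Retain viable CD45+HLA-DR+ singlets lacking CD3, CD19 and XCR1, keeping the upstream autofluorescence exclusion.
3. Plot the CD14 and CD1c antibody signals and take the double positives. Cells with CD1c alone are cDC2. Judge background separately for each preparation and accept dim positives, as CD1c slips in culture. If the panel lacks CD1c, sort new material using fluorescence-minus-one controls.
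4. Count the targets per donor, because they may be too scarce without enrichment. Then sum their counts and rerun the paired test.
5. Build a separate profile from digest CD14+CD1c− cells. If the genes still falling resemble it, suspect contamination.
6. Check that fresh targets have high CLEC5A, no surface DC-SIGN and less Siglec-1 than macrophages, and that emigrants gain CD80 and CD86. Do not select on these markers, since several shift in culture. Surface CD83 need not appear.

The retention and stability of the CD1c− subset rest on limited evidence, and other groups' findings vary. With her next specimen, she should digest the leftover dermis to see whether these cells stayed, confirm that few reached the medium, and culture both sorted subsets for 24 hours to look for CD1c acquisition.

The revised draft should confine itself to healthy skin, noting that digestion can trigger maturation transcripts and that other effects of culture remain in the comparison.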